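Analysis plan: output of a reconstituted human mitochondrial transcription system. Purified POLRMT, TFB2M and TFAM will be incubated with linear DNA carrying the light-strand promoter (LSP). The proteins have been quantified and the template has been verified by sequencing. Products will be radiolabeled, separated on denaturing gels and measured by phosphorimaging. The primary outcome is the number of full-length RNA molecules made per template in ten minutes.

Reactions will be primed with the RNA trinucleotide matching +1 to +3, labeled on its 5′ phosphate, so each primed transcript carries one label. Although its three bases are identical, this trimer extends efficiently and specifically to full length. We will avoid the dinucleotide, which slips and can add the +4 nucleotide prematurely to form a dead end. We will also avoid the +2 to +4 trimer, which looks better anchored but primes poorly. Either should understate output by an amount that is not established. Run-off length will be confirmed before quantification.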